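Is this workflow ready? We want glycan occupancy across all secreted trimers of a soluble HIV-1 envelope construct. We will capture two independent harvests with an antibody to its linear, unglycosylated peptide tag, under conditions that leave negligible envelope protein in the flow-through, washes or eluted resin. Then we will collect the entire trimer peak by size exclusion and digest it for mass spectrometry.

Best answer: The usual objection is contamination with monomers and dimers, which your sizing step handles.

Keeping only what binds could also mislead, if the molecules lost differ from those retained. In infected leaf extracts, for instance, discarding a medium-speed pellet loses most of the pathogen protein recoverable with host vesicles. With envelope trimers, antibodies that depend on conformation or glycans can select a subset with occupancy 20 percentage points higher, even at remote sites.

That requires some trimers to be left behind. Your antibody recognizes a tag and recovers essentially all of them, so there is no missing population. Run it as written, dividing glycosylated signal by glycosylated plus unglycosylated signal at each site.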